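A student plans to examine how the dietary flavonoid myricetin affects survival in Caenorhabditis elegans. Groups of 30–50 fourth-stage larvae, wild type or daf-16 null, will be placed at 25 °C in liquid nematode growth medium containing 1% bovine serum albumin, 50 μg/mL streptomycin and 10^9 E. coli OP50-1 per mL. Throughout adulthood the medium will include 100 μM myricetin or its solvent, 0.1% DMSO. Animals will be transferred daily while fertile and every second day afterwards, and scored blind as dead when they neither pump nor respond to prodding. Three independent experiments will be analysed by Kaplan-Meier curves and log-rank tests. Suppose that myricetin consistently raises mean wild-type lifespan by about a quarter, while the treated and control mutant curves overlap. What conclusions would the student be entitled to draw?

Let's draw the four curves and ask what separates each pair. Within each strain, the solvent, albumin, antibiotic, temperature and transfers are the same, so myricetin is the only thing we have added. Albumin will bind some of it, and some will oxidise between transfers. That makes 100 μM a nominal dose, but it cannot invent a difference in survival.

The food might not cancel so neatly. OP50-1 is resistant to streptomycin, so the bacteria are alive, and myricetin could alter their growth or metabolism. To explain a quarter more life, it would have to reduce their harmfulness or food value substantially. With a dense suspension that is regularly replaced, and with albumin lowering the free compound, serious food depletion seems unlikely. A subtler bacterial contribution remains possible, but it would change the route by which the treatment works and leave the observed benefit intact. We would need killed bacteria only if we wanted to claim direct action on the worm.

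Next we compare across strains. Animals lacking daf-16 live less long, so could they simply die before any benefit appears? They still live well into adulthood, are exposed throughout it, and can have their lives extended by other interventions. We also compare them with their own solvent controls. With roughly 90 to 150 animals per condition, a gain anywhere near a quarter should be plain to see, although a few percent could be missed. We can put that limit in numbers using a confidence interval and a genotype-by-treatment interaction.

So the student may conclude that myricetin extends wild-type lifespan by about a quarter under these conditions, and that the extension requires daf-16, at least for most of its size. This is consistent with involvement of insulin-like signalling, but it does not establish that myricetin activates DAF-16, acts as an antioxidant or would extend life in other species.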